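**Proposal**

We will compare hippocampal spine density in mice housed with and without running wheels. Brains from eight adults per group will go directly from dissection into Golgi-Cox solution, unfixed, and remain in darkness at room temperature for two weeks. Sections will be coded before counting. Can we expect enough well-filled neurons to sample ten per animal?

**Review**

Unfixed tissue is to sit unchilled for a long time, which made me ask whether its enzymes could destroy the target before it is stabilised. That takes decay fast enough to outrun preservation. It happens in frozen post-mortem human brain, which digests itself quickly once thawed and warm. There, room-temperature impregnation shows about a quarter as many neurons as 30 days in ice water.

These brains, however, enter the solution straight from the animal, with no post-mortem wait and no freezing. Fresh rodent brain is the material on which room-temperature Golgi-Cox routinely works. I expect ample neurons with countable spines, and recommend the two-week incubation as written.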